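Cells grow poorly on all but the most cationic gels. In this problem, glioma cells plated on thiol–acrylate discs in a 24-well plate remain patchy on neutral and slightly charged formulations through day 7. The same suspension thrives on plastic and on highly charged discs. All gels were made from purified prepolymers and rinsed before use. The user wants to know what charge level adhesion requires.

Most people would first add more cationic monomer, but that may only mask inhibition by residues in the cured gel. Instead, dialyze finished discs at each charge level against excess water for several days, renewing it daily. Plate them together with rinse-only discs, using the same disinfection, and count live cells after a week. If neutral discs now rival cationic ones, charge is unnecessary. Extend dialysis until neutral counts stop rising, because no minimum time is established. This remedy has little testing across cell types, and residues are only the likely cause.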